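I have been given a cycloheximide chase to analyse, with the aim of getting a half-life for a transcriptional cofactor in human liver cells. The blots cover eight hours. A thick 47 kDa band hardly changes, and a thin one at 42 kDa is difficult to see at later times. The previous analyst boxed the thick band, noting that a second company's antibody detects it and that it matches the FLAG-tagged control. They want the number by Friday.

I should establish which band is the cofactor before fitting any decay curve. Otherwise I may report the stability of an unrelated protein. Both companies could have used overlapping immunogens that pick up one abundant off-target, and FLAG can drag the control higher than its mass warrants. The thin band remains a contender, though fading during a chase does not identify it.

My priority is an siRNA knockdown, confirmed by RT-qPCR and given enough time for a stable protein to decline. I will load it equally with control lysate and judge each band separately with every antibody. After checking the datasheets, I will include one raised against a nonoverlapping region. Neighbouring lanes will carry untagged, tagged and empty-vector transfections.

I will quantify only a band that falls with knockdown, is seen through independent regions and runs consistently with the untagged product. Then I can fit the natural log of its normalised intensity against time and calculate half-life as ln(2)/k, where the slope is −k. If Friday comes first, I will report two time courses for unidentified bands.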